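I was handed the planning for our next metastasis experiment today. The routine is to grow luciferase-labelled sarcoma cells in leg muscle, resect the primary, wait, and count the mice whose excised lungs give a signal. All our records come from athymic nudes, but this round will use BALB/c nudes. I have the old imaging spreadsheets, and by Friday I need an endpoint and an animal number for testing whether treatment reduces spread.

My first thought was to shave a little off the old positive rate. But that rate is incidence multiplied by detection sensitivity, and sensitivity depends on lesion size. If the new host grows tumors more slowly, just as many mice could have metastases while every lung stays dark. With Ewing sarcoma cells in BALB/c nudes, I should expect almost no signal even if half or so have deposits. A bigger order would only buy more dark lungs, so histology will be my primary endpoint.

I will start with about ten untreated mice, alongside some athymic nudes if possible, and resect all tumors at 0.8–1 cm³. A longer wait for surgery will warn me that the metastases may be smaller. I cannot count on longer follow-up to bring the signal back.

Every lung gets imaged and then fixed, however normal it looks. From evenly spaced hematoxylin and eosin sections, I will record incidence, number of foci and lesion size separately, and settle doubtful foci with a human tumor marker. The share of histology-positive lungs that glowed gives me imaging sensitivity. I will also cut further levels from negative lungs and tighten the spacing if new foci turn up.

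For Friday's number, I need histological incidences a and b for controls and treated mice, with mean m. At 80% power and two-sided 5% significance, each arm needs:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Provisionally, 60% against 30% means 42 evaluable mice per arm, plus spares for losses.

I should flag that the evidence is narrow, other labs' results are mixed, and slower growth is only a plausible explanation. My pilot must check these assumptions. If the group insists on imaging, we should stay with athymic nudes.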